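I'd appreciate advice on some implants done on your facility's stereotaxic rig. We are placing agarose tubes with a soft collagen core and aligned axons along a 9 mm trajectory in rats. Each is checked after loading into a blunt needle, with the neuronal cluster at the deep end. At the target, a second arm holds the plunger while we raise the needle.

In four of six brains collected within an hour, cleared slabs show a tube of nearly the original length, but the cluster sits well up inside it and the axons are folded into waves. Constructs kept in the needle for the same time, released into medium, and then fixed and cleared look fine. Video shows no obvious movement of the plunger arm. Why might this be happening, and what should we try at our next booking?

Most likely, brain tissue is entering the open needle during descent and pushing the core up inside the agarose. That fits a full-length tube with a recessed cluster and wavy axons. Your controls argue against loading, dwell time and clearing, and an hour favours a mechanical cause.

I'd consider these mechanisms in order:

1. Tissue compresses the soft core while the stiffer shell holds its length. A stationary plunger only protects the graft during release, so cover the loaded needle with a breakaway sheath. Heat-seal thin, close-fitting polyurethane tubing, trim the seal to 0.5 mm, and cut three lengthwise slits through the seal to vent air and let it tear. At depth, fix the needle, pull the sheath up with forceps to open it, then withdraw both over the plunger. Also open the dura and pia fully, descend at about 1 to 2 mm per minute, and remove bubbles and leaks behind the construct, which give the core room to move.
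2. The core is displaced during withdrawal. A stationary plunger can hold the shell while pressure differences move its contents, and release into medium doesn't reproduce confinement in tissue. Wait two minutes at depth, retract at about 1 mm per minute, and pause before slowly lifting the plunger to limit suction.
3. The plunger slips or flexes despite a stationary arm. This is less likely, since it should also displace or buckle the shell. Mark the plunger itself and film it.

At the next booking, first lower a loaded open needle to target and remove it without deploying, ideally in a fresh cadaver brain. Look for a tissue plug, then release the construct into medium and image it. A recessed cluster implicates descent, while a normal one points towards deployment. The sheath widens the track by about 150 µm and needs validating for your constructs, so compare open and sheathed needles, using about three constructs each and photographing the cluster's distance from the tube end beforehand. A 0.6% agarose phantom lets you watch the movement and check that the seal survives insertion but opens easily, though it won't core exactly like brain.

If descent remains the problem, preform the track with a fine solid stylet, or place an outer guide cannula with a flush obturator and deliver through that, accepting a wider track. A thin agarose cap is another option, but check that it permits outgrowth.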